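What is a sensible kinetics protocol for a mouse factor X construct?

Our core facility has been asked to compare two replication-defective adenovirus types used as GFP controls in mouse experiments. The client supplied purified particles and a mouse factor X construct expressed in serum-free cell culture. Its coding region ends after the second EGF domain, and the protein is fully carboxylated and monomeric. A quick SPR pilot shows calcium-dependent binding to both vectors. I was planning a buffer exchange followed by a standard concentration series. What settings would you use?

Your plan is suitable. The extra precaution in this assay concerns full-length factor X purified from plasma, which can bring along active factor Xa. Practical reports suggest that this upsets measurements for particular adenovirus types, so even identical analyte can give an unfair comparison. Such stocks get 125 µM GGACK for half an hour on ice before dialysis.

Your construct stops before the protease domain and was expressed without serum. It cannot supply Xa, so proceed without inhibitor.

1. Put the construct and each vector through separate dialyses at 4°C. Use pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, with a membrane that retains the small protein.
2. Quantify it at 280 nm with its own extinction coefficient, since the value for intact human factor X does not apply.
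3. Prepare running buffer from the same recipe plus 0.1% bovine serum albumin and 0.05% polysorbate 20.
4. Choose four or more concentrations spanning each affinity suggested by your pilot, and schedule one twice.
5. Couple about 300–5,000 response units of particles, staying as low as the signal allows. Your fragment gives less response per molecule than the whole protein.
6. Run at 50 µL/min, including buffer blanks and one long dissociation if release is slow.
7. Between cycles, apply running buffer with 3 mm EDTA in place of calcium and magnesium for two minutes. Follow with one minute of normal running buffer.
8. Correct for the reference channel and blanks, perform a global 1:1 fit, and divide koff by kon to obtain KD.

If the model fails, withhold the constants and look into aggregation or mass transport. Otherwise, give the client the comparison, labeled as applying to this mouse fragment, because affinities for human factor X may be quite different.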